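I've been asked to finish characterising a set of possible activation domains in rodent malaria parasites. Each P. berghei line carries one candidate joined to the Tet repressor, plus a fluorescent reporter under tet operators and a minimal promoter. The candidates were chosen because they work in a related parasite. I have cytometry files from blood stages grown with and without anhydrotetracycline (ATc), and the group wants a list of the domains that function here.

The natural first move is to subtract treated from untreated fluorescence and call every domain with a clear drop active. That could put inert domains on my list. ATc dislodges the repressor along with its passenger, and in this species TetR can turn on the reporter unaided. Nearly the whole drop might be that baseline, however reproducible it is and however well the domain performs elsewhere.

So the job needs one more line, carrying TetR alone. It must share the candidates' locus, promoters and reporter, with everything integrated at one copy and the proteins comparably expressed. I can't borrow a baseline value, because the effect is only documented for one reporter design.

I'll measure all lines at one stage, subtract wild-type autofluorescence from each untreated mean, and divide each fusion's value by that of TetR alone. Should that divisor be almost zero, I'll take their difference. A domain makes the list only if it significantly beats TetR alone over independent experiments. Those that match it have no detectable contribution. I'll tabulate ATc repression separately as switch performance.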